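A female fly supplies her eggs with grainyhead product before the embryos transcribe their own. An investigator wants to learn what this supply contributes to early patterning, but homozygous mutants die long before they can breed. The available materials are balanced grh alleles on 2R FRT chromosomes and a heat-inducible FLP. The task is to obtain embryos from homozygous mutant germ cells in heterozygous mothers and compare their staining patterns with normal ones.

Recombination makes only some germ cells homozygous, so their eggs need identifying. Normally ovoD eliminates the others, but the common 2R ovoD chromosome is lethal over grh, probably through insertion there. The homolog must therefore carry a harmless label, such as FRT ubi-GFP.

Nonrecombinant germ cells and wild-type twin clones retain GFP and deposit it in eggs. Mutant clones lose it. Hence, heat-shock hsFLP/+; FRT grh/FRT ubi-GFP larvae, mate the females to GFP-free males, and hand-pick dark embryos.

Darkness establishes maternal genotype only. Absent ftz-lacZ stripes cannot establish zygotic genotype, because that balancer marker may fail without maternal Grh.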